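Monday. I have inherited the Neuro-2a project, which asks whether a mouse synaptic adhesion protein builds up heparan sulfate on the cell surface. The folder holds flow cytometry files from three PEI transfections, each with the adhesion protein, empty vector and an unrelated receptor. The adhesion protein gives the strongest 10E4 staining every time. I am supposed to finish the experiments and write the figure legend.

What are these cells brighter than? Every comparison sample received PEI, which binds heparan sulfate proteoglycans and promotes their uptake. If our protein slows that uptake and the receptor does not, I would get this pattern with no change in resting levels. Equal dosing only helps if every construct responds equally.

I need the three plasmids delivered by Lipofectamine as my main comparison, a parallel PEI set, and wells I leave alone. I will lift them together without trypsin. My first check is empty vector against untouched cells, since lipids can engage proteoglycans too. If the lipid shifts staining, I will try electroporation. I also need comparable surface expression, measured with an antibody that does not bind heparan sulfate.

Then I will divide test by empty vector for each reagent, using background-subtracted medians. The legend can say "increases" if the protein raises staining with both reagents and beats the untouched cells. If it only recovers lost signal under PEI, I will write "PEI-dependent, consistent with protection." The precedent is slim, and I cannot assume it holds in Neuro-2a.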